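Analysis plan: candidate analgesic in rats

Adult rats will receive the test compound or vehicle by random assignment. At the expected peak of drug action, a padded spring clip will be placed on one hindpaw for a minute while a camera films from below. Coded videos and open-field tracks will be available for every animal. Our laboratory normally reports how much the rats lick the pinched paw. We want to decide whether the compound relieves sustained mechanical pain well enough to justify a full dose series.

The three main outcomes will be shaking time during the pinch, licking during the pinch, and licking after release. Licking alone could advance a compound that worsens pain, because an intensely responding animal may shake its paw instead of licking it.

Recordings will cover a post-dose baseline, the 60-second pinch, and five minutes after release, provided pilot controls settle within that time. A blinded scorer will mark when each shaking and licking episode starts and stops, giving seconds and bouts per period. Jumps and escape attempts will also be logged.

The following rules will apply:

- More shaking with prolonged licking after release will count as a heightened response, even if licking during the pinch declines.
- Analgesia will require reduced responding, no substitute pain behavior, and intact open-field movement.
- Increased shaking or licking at baseline will be flagged as an effect of the compound itself.

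Competition between these behaviors is inferred from limited mouse evidence. We will check it in rats by plotting each animal's shaking against its licking, and confirm any drug effect with a second sustained stimulus.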